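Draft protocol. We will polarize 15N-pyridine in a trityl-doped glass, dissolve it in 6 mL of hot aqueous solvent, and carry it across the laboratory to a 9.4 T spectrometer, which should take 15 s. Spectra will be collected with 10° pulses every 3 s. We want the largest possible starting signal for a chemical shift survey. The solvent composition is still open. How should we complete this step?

Comments. Your label sits on a ring nitrogen that is open to the solvent, and it will spend the journey in a weak field. A nucleus in that position can relax far faster between magnets than inside one, even when hardly any of it is protonated. Proton exchange is the suspected cause, though unproven.

If pyridine behaves this way, a buffer chosen from its pKa could leave you with an empty spectrum, and you might blame the glass. This is only a suspicion, drawn from ring-15N nicotinamide. That compound can lose virtually everything at neutral pH, yet survives in ordinary water at pH 12–13 with no protective additive or transfer magnet. Its lifetime keeps growing many units above its pKa of 3.35. D2O does not save it at neutrality, and can lower both T1 and polarization in base. Results vary between laboratories, and pyridine needs its own series.

1. Prepare ordinary water with 40 mM Tris, 0.2 g/L EDTA and roughly 0.15 M NaOH, adjusted to pH 13.
2. Prepare comparison solvents at pH 7, 9 and 11.
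3. Dissolve matched samples, holding volume and transfer time constant.
4. Detect without neutralizing, and measure each sample's final pH.
5. Adopt the pH that delivers the most signal relative to the solid.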